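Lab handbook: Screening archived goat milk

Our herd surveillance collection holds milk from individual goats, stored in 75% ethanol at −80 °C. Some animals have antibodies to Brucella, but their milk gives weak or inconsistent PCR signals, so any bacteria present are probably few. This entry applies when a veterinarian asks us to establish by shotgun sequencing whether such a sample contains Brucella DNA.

A quick negative from total DNA could clear an infected sample, because goat reads typically exceed 95%. Deplete host DNA first. Ethanol storage does not rule this out, and a few tens of Brucella cells per mL can remain detectable.

1. Pilot depleted and undepleted splits, including unspiked milk and milk spiked before preservation, because evidence for ethanol tolerance covers only one species and kit.
2. Thaw and mix 4 mL, which supplies 1 mL of milk.
3. Pellet at 16,000 × g, drain thoroughly to limit ethanol carryover, and resuspend in 200 µL of PBS.
4. Complete HostZERO depletion, then bead beat for 3 minutes at 50 Hz in a precooled mill. Reversing the order exposes bacterial DNA to the nuclease.
5. Yields will be low, so use 50 µL for TruSeq Nano libraries when DNA is below 2 ng/µL.
6. Classify with Kraken2 and confirm with BLAST to catch misassigned reads.
7. Sequence each kit's blank, since reagent DNA can imitate enrichment of Pseudomonadaceae and other families.
8. Keep depletion if target reads per million rise and clearly exceed the unspiked background.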